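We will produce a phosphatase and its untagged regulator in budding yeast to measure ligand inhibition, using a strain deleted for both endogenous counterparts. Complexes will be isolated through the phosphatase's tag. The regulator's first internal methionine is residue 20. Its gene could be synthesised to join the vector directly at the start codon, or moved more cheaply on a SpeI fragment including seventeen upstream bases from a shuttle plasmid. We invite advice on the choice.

Mixing with host subunits would ordinarily be the concern, but the deletions dispose of it. My reservation is that one route places unplanned sequence before a gene whose product is isolated indirectly. This can enrich a protein lacking its start, probably because translation initiates internally, while yield and assembly give no warning.

In this proposal, the shuttle bases could favour methionine 20. Should the first nineteen residues mediate inhibition, the authors would conclude that an effective ligand does little. The effect rests on modest evidence from mammalian expression, and whether this leader does it in yeast is unknown.

I nevertheless favour synthesis, since a few leftover bases can apparently turn a correct gene into a source of mostly truncated, unresponsive regulator. Keep the native second residue, and order a companion gene beginning at methionine 20. Sequence both from promoter through downstream junction. The intended regulator should give one band about 2.1 kDa above its companion, and any doublet should go to mass spectrometry. Compare specific activity and ligand dose response for both complexes and the free phosphatase before accepting any negative result.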